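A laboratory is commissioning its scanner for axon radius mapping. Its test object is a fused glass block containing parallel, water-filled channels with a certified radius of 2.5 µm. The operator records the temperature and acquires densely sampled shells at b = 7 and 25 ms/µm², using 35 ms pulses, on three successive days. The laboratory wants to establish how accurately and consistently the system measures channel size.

The conventional spherical-mean estimate is appropriate for this task. Extra caution is needed in tissue, where glial processes may contribute restricted signal and enlarge the apparent radius by the same amount at each visit. That possibility is the reason for comparing spherical-mean and spherical-variance radii in white matter. Solid glass contributes no water signal, however, so everything measured here comes from the channels.

Proceed in three steps.

1. Average each shell over directions, allowing for the Rician noise floor. Normalize by the unweighted image and multiply by √b, giving y₁ for the lower shell and y₂ for the upper.

2. Evaluate κ = 7γ²G²δ/(48D₀) for each shell, where γ denotes the gyromagnetic ratio, G the gradient amplitude and δ the pulse duration. Use the diffusivity of water at the recorded temperature for D₀, about 2.0 µm²/ms at 20 °C.

3. Solve r⁴ = ln(y₁/y₂)/(κ₂ − κ₁). The long-pulse approximation is reasonable because r²/D₀ is about 3 ms.

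Report departure from the certificate as bias and variation across days as repeatability.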